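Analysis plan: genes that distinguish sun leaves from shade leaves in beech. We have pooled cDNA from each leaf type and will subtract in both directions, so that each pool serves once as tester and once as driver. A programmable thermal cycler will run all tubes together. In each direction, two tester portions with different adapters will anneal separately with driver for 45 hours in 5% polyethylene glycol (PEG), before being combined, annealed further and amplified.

In both directions, we will raise PEG to 15% when combining the portions, adding 2.5 µl of 55% stock per 10 µl. Incubation will continue at 68 °C for 24 hours, with no melting step programmed. Only hybrids bearing both adapters amplify exponentially, and these must form from the few single strands left after 45 hours. Extra PEG crowds those strands enough to pair. Without it, a first incubation beyond roughly 18 hours can yield no library at all. That threshold is untested for beech, so we will confirm product before cloning.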